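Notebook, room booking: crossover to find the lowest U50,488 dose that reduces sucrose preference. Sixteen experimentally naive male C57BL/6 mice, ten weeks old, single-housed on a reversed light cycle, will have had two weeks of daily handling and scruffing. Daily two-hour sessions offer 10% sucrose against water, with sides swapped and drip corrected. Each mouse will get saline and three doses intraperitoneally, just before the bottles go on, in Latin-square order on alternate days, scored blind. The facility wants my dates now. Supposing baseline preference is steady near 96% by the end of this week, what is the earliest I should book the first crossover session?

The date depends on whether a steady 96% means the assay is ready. That figure comes from uninjected mice, so would it survive saline alone? Handling doesn't test this, and a Latin square only distributes a disturbance without removing it.

I couldn't forecast the answer from principles. It has been found experimentally that an unfamiliar injection can send well-handled mice to the water bottle, cutting preference although they drink as much sucrose as ever. Alternate-day injections tend to keep this going, whereas daily ones wear it down. The evidence is slight, but such a drop could mimic or hide my lowest effective dose.

I'll therefore schedule a fortnight of daily pre-session saline and book the crossover for the day after it ends. My check for going ahead is three consecutive injected sessions with water volume back in its baseline range.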